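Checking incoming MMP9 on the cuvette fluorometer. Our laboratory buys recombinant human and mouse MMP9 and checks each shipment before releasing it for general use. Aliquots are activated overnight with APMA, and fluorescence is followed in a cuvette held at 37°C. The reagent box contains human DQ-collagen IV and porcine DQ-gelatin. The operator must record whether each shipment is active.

1. Judge both enzymes on 25 µg/ml DQ-gelatin, because both cleave it. Start with 0.25 nM human or 1 nM mouse enzyme and read for 30 minutes.
2. Subtract the slope of an enzyme-free cuvette, because background can drift.
3. Never reject mouse MMP9 on human collagen IV alone. At 1 nM, expect human enzyme to raise fluorescence while active mouse enzyme tracks the blank.
4. Verify that pattern locally, because it is thinly documented. Human activity on the same collagen lot, together with mouse activity on gelatin, shows that only the pairing failed.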